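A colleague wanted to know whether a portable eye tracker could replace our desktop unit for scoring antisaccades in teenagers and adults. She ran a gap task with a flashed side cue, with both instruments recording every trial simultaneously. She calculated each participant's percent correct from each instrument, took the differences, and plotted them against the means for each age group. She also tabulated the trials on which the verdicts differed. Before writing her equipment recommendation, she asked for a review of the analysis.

Her analysis suits her question. Percent correct causes trouble when it is used to compare resistance to reflexive glances between people or sessions whose responses are timed differently. Very early saccades are guesses, slightly later ones are drawn to the cue, and late errors are mostly lapses. A group that hesitates can thus appear to have better control. Such comparisons need curves of accuracy against the time from cue to saccade.

Here, however, both instruments watched the same eye movements. Every guess, captured glance and lapse was presented to both, at the same processing time. The mixture is identical on the two sides of her comparison, so any difference comes from recording or scoring. She should finish as she began.

First, she should match the records by trial and report how many each device lost. Agreement belongs on the trials both recorded, while the losses count separately toward the purchasing decision.

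Second, she should apply one scoring rule to both, such as a first saccade within 45° of the goal for a correct response and within 45° of the cue for an error, with other directions tallied apart.

Third, she should keep her paired differences in percent correct and report their mean with a confidence interval. If the differences are roughly normal, the mean plus or minus 1.96 standard deviations gives the limits of agreement. Keeping the ages separate will reveal whether the portable unit struggles with either group.

Fourth, she should include her table of conflicting verdicts, because opposite mistakes can cancel in a total. Laboratories do not all find the same error timing, so she should check those traces directly before assuming which saccades are difficult to record.

If the losses and disagreement fall within what the lab can tolerate, she can recommend the portable unit for this scoring.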